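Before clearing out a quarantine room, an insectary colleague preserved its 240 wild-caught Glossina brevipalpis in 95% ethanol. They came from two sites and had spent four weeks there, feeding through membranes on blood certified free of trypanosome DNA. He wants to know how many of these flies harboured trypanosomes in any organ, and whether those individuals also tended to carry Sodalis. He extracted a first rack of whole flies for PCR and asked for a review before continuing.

Whole-fly extraction is right for this batch. It misleads when flies are killed straight from the trap, because DNA from trypanosomes in a recent meal can reportedly be amplified from abdomens for up to eight days. Such surveys should use the head and proboscis, which clear in about 24 hours and still yield Sodalis, T. vivax, T. congolense and a surprising number of T. brucei positives.

These flies, however, had taken only clean blood for four weeks. Their last wild meal lies more than three times beyond the reported window, which leaves a generous margin even though that estimate is preliminary. Trypanosome DNA now points to a persisting infection. Since he is asking about any organ, leaving out the abdomen would simply lose real midgut infections. He should carry on as follows.

1. Log the site and sex of each fly, and score wing fray, bearing in mind that cage wear makes it a rougher guide to age.
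2. Let the ethanol evaporate, freeze each whole fly in its tube in liquid nitrogen, and crush it with a clean pestle.
3. Purify the DNA on a column, respecting the kit's tissue limit and including extraction blanks.
4. Amplify ITS1 for trypanosomes and the chromosomal haemolysin gene for Sodalis, alongside positive and negative controls.
5. Confirm that negative samples amplify with tsetse primers, and sequence examples of each product. Follow up apparent Sodalis absence by qPCR, which detects lower densities.
6. Calculate each prevalence with a confidence interval. Where there are enough positives, fit a separate logistic regression for each trypanosome on Sodalis status, sex, age and site. Keeping site in the model guards against an association produced by mixing populations.

He can report the results as infection anywhere in the body among flies that survived quarantine. Establishing whether those infections had matured would require dissection.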